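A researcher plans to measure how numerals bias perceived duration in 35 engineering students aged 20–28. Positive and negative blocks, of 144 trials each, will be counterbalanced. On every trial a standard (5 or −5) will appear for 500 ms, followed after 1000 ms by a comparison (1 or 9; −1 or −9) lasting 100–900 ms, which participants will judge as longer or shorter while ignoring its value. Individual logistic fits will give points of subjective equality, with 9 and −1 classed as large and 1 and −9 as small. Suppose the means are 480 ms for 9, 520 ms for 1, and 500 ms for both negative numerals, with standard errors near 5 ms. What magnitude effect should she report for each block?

I'll follow the numeral from the screen to the fitted value. It is read, it nudges perceived duration, and that shifts the point of subjective equality. A 9 that matches the standard at 480 ms seems longer than a 1 that needs 520 ms, so the lower value means overestimation.

Could the ordering get lost at the reading step, with people believing that −9 exceeds −1? If everyone did, I'd expect a reversed effect. To get zero, I'd need about half the group to have it backwards, which is implausible for engineering students. They might automatically register the digit and neglect its sign, but that would be part of how numerals bias timing, and so part of what she is measuring. Relabelling the negatives would also leave 500 minus 500 at zero.

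Any general bias from judging the second stimulus affects both comparisons within a block, so it drops out when I subtract them.

I'd report a 40 ms effect in the positive block, with 9 seeming longer than 1, and 0 ms in the negative block. Treating the means as independent gives each a rough 95% interval of ±14 ms, which she should refine using paired differences. The negative block shows no detectable effect, though a small one remains possible.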